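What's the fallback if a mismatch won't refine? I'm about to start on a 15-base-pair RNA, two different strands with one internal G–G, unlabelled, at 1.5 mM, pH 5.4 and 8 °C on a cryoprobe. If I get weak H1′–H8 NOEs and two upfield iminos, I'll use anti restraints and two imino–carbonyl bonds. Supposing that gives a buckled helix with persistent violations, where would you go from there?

Best answer: You're asking for one structure from a spot where two equivalent partners could each do the other's job. Whenever a site jumps between forms on roughly the chemical-shift timescale, its peaks spread and fade. Refinement software knows nothing about this, and simply pushes the atoms apart.

For G–G, the faded peak is the normally intense syn H1′–H8 contact, so you would be forcing a syn base to be anti. Your second imino bond could add more strain, since at your pH and temperature a proton needn't be bonded to be seen.

Both observations fit a Hoogsteen pair that swaps between syn–anti and anti–syn, so restart from that. Bond the anti guanine's imino to the syn guanine's O6 and its amino group to N7, leaving the syn imino exposed. Discard distances from broadened peaks and calculate the two orientations separately.

The model rests on a limited set of short duplexes, so test it in yours. Have one strand made with N1-methylguanosine at the mismatch to pin that residue in the syn role. Run an aromatic carbon–proton correlation and look for its C8 around 4 ppm downfield of the helical anti ones. Don't be put off by an unshifted C1′, which doesn't exclude syn in RNA. Then overlay the iminos of the two duplexes. If the syn peak drops out and the rest stay close, use the analogue to guide refinement.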